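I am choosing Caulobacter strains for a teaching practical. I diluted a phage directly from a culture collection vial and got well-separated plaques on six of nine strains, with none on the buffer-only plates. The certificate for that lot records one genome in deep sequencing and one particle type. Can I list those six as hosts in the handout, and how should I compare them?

Yes, list all six as hosts and compare their efficiencies of plating. Calculate each titer as plaque count divided by the product of plated volume in milliliters and dilution, then divide by the titer on the usual host. Report the other three as giving no plaques under your conditions.

Host lists become doubtful when plaque picking is the only evidence of purity, because a second phage can persist and contribute its own hosts. You plated directly from a lot already verified by genome and particle type, so no further workup is needed.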